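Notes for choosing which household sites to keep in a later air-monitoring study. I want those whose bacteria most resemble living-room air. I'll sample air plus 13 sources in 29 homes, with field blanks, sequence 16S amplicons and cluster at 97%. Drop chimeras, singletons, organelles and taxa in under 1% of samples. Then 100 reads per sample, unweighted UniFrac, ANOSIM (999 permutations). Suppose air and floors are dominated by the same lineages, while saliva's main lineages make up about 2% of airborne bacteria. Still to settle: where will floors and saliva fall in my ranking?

If this ranking came out wrong despite clean field blanks, the likeliest culprit would be the distance calculation, which blanks cannot check. Unweighted UniFrac scores presence and absence. Saliva could look too close to air because traces of oral lineages count in full, while floors could look too distant because their many rare lineages are unshared.

For that to reverse the order, oral lineages would have to make up much of the branch length detected in air. At 2% abundance, they contribute about two reads in a 100-read subsample, and roughly one air sample in eight will contain none. Most of saliva's branches will thus be missing from air, and most of air's from saliva. By contrast, a lineage at 5% in both air and floors is detected in each more than 99% of the time. Shallow subsampling makes detection depend strongly on abundance. Randomly sampled rare lineages will raise air-to-floor distances and blur close rankings, but are very unlikely to put saliva ahead.

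A second route to error is ranking by ANOSIM significance. With 29 homes, floors and saliva could both differ from air at the minimum p value of 0.001. The R statistic is more informative, although it also responds to the spread within each group, so it should be read alongside the air-to-source distances within homes. This could reorder similar surfaces, but hardly two sources as different as these.

Floors should fall at or near the top of the ranking, with relatively small distances and low R against air, and saliva at or near the bottom. Floors are worth keeping, and saliva can be dropped on this criterion. The exact order among similar dusty surfaces will be less secure, and resemblance alone will not show whether floors supply the air or collect what settles from it.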